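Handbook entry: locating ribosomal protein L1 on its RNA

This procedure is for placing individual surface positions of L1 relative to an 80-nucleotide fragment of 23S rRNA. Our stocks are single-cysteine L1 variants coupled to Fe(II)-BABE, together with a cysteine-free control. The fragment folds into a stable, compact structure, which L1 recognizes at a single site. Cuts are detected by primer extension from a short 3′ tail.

1. Check the substrate. Dilute nuclear extract can help when a loosely specific protein cuts all over unstructured RNA, probably by covering weak sites. This folded fragment has one specific site, so extract would mainly contribute radical scavengers.
2. Assemble purified L1 and refolded RNA in magnesium-containing buffer as usual, avoiding glycerol because it quenches radicals.
3. Generate radicals with 5 mM fresh ascorbic acid and 0.025% H₂O₂ for 10 minutes on ice, then quench.
4. Compare normalized extension products with the mock-conjugated control to discount background stops.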